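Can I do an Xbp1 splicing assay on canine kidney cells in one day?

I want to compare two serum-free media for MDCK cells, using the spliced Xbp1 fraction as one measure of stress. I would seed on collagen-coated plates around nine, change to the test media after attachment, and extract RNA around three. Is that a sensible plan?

Start by seeding a full day before the medium change. In mouse MC3T3-E1 cells, passaging alone, with or without trypsin, causes substantial splicing during reattachment and spreading, peaking near 6 hours and resolving by 24. Whether MDCK cells on collagen do this isn't established.

If you need one day, first compare unstimulated cells at your planned harvest time with a subconfluent sister culture plated a day earlier, both on collagen and harvested together. More splicing in the newer culture means passaging is raising your baseline, in which case keep the full-day wait.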